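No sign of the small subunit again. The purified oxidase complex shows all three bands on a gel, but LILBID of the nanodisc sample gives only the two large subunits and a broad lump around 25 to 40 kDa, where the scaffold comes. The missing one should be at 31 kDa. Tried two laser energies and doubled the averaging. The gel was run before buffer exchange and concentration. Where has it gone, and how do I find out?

It is most likely hidden under the scaffold lump. Scaffold carrying a variable number of lipids can easily cover 31 kDa, and a hydrophobic subunit may keep lipids of its own and smear out too. More averaging won't separate overlapping signals.

First, run a gel of the actual LILBID sample beside the material from before buffer exchange, plus a lane of scaffold alone, since that may run close to your subunit. Load similar amounts of the large subunits, and warm at 37 °C in SDS instead of boiling, which can aggregate membrane proteins. The result separates three possibilities.

- If the band is still there, overlap is the likely answer. Measure empty discs with the same scaffold and lipid at identical settings, and look for extra intensity at 31 kDa in your sample. Raise the laser energy until the lipid adducts thin out, and check the doubly charged position near m/z 15,500.
- If the band has gone or faded, the subunit was lost in handling. Check the filtrate, any pellet and an SDS rinse of the concentrator membrane. Next time, exchange on a spin desalting column just before measuring, keep 100 to 200 mM ammonium acetate if the instrument tolerates it, and concentrate as little as possible. If your original gel also predates reconstitution, check that step too.
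- If the band is there but the lump matches empty discs, the subunit may be staying bound or giving little signal. Check whether either large peak is 31 kDa too heavy, and use the softest setting to see whether it is present in the intact complex.

The cleanest fallback is to measure the complex in detergent such as DDM, which removes the scaffold altogether. If you need discs, choose a scaffold well away from 31 kDa, remembering that MSP1E3D1 lands almost on top of it. You can also try narrowing the lump with DMPG and the smallest disc that fits, since DMPG tends to leave fewer lipids on the scaffold than PC or dioleoyl lipids do. The gain may vary, so check it on empty discs first, and confirm that the oxidase stays assembled and active in that lipid. Should the gel be ambiguous, a tryptic digest and LC-MS/MS of the final sample will establish whether the subunit is there.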